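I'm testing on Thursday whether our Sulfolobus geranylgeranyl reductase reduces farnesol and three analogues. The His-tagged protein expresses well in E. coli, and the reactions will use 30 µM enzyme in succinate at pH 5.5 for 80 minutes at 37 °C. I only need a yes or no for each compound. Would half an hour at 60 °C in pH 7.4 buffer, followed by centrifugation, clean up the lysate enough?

Skip the heating. This reductase can stay soluble through that treatment and then largely precipitate at pH 5.5, giving you false negatives. Bind unheated, clarified lysate to cobalt or nickel resin, wash with neutral buffer and elute in a small volume at pH 7.4. Add the acidic buffer only when assembling reactions, and measure the resulting pH. The evidence is limited, so verify your batch by holding an aliquot under full assay conditions, spinning it and comparing pellet with supernatant by SDS-PAGE. Confirm that a known substrate turns over too.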